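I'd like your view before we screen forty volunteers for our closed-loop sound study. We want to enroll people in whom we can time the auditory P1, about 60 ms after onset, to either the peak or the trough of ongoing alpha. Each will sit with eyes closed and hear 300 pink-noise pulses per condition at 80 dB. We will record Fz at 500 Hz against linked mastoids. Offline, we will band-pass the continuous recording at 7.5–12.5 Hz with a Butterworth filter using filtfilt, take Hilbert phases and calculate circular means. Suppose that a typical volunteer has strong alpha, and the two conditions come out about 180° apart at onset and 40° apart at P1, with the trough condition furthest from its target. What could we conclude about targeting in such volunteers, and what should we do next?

It is tempting to say that we hit our phases at onset and lost the trough by P1, so let's see whether ordinary timing error could do that. At 10 Hz, 60 ms advances phase by 360 × 10 × 0.060 = 216° in both conditions, preserving their separation. A fixed audio delay or misjudged alpha frequency would also shift both together. Jitter would mainly broaden the distributions, and strong alpha makes poor signal unlikely. None readily explains 180° shrinking to 40°.

But the pulse does more than mark a moment. At 80 dB it evokes a substantial response at Fz against the mastoids, and the P1–N1–P2 complex has energy within our passband. Adding a similar response to two opposite oscillations pulls both measured phases toward its own, displacing most the condition that opposes it, plausibly our trough. Strong alpha reduces this pull without excluding it, and 300 trials cannot average away a time-locked bias.

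Could P1 be too early for much contamination? Not with filtfilt, which runs backward as well as forward. Our 5 Hz bandwidth spreads activity over roughly 1/5 = 0.2 seconds, so the larger N1 and P2 can influence the estimate at P1, and even at onset.

The sound might also truly reset alpha, and these data cannot separate that from an added response. Either way, we need to know where alpha would have been without the pulse. A causal filter alone would still admit the early response, whereas a silent trigger removes the problem.

So we cannot conclude that targeting failed, and we shouldn't exclude these volunteers. Before screening all forty, let's pilot randomly interleaved muted trials with identical triggering, spaced clear of preceding sounds, and base enrollment on phase error and spread 60 ms after the would-be onset. We should expect a separation near 180° again. We can be confident that the present measure is unsuitable, though only fairly confident that targeting will prove good.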